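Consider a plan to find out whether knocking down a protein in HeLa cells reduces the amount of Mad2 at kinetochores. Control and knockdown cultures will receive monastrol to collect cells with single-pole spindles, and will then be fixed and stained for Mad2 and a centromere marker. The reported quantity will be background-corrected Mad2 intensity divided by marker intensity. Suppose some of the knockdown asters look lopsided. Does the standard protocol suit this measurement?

First trace what enters the reported number. Monastrol collects the cells, antibodies label their kinetochores, and two intensities give a ratio. No step infers growth from aster shape. Trouble arises when that inference is made, because in HeLa cells losing the assembly promoter DRG1 gives taxol-rescued asymmetry, which is usually taken for a lost restraint. Results on that differ among labs, so anyone making a growth claim should compare plus-end speeds with and without depletion. Your ratio involves no such claim, so fix, stain and quantify by the standard protocol.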